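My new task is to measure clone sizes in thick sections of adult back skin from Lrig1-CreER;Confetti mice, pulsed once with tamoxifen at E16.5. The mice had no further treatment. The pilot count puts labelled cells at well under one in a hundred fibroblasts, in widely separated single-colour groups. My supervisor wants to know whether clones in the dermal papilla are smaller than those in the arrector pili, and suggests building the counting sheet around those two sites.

Before adopting that sheet, I should ask whether it would miss much of the label. It would after efficient induction, when this driver also marks papillary and reticular fibroblasts, numerous dermal sheath cells and a few Sca1+ cells in the adipocyte layer. But fewer than one fibroblast in a hundred is labelled here. That is sparse by direct measurement, which is better evidence than the dose, and sparse labelling falls mainly in the two sites my supervisor named. The suggested plan fits.

I will scan each section, locate the separated single-colour groups and assign each to its structure by anatomy. Then I will count nuclei through the stack, flagging groups cut by the section edge and noting any that lie elsewhere. I will use skin at the same hair cycle stage throughout and check uninduced tissue for spontaneous label. Finally, I will calculate the median clone size at each site for each mouse and compare the paired values. There is no reason to redesign the job around a broad deep population.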